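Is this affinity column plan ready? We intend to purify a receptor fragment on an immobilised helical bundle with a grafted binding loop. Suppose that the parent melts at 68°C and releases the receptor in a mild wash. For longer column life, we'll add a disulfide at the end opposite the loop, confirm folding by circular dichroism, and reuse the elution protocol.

Best answer: Not yet, because you're inferring equal function from equal appearance. A shape check misses requirements that come into play later. Cast polymer microchannels can look perfect, for example, and still lose much of their depth on sealing.

Your parent may similarly look better than it works, probably through slightly displaced helices. If the crosslink corrects that, the receptor could stay on the column through your wash.

Distant scaffold disulfides can strengthen binding more than tenfold, exceeding those beside the motif, even in stable bundles. How often is unknown. Make candidates at several locations, including across the far ends of the loop-bearing helices. Measure affinity and off-rate beside the parent, then set the elution conditions for the variant you choose.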